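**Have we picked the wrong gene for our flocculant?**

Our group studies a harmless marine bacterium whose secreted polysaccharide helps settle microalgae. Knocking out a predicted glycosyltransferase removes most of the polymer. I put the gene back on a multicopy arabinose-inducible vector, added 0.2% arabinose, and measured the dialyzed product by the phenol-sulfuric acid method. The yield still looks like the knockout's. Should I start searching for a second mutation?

**Best answer**

Try leaving out the arabinose first. Background expression can provide all the transferase you need, whereas a surplus can mimic the knockout. Support for this is slim outside the gene where it was noticed, so check it directly in your organism.

Give both wild type and knockout either your plasmid or the empty vector. From inducer-free starters, grow all four at zero, 0.2% and a few doses between. Skip glucose, which can silence the background expression. Track growth, sample at the same phase, and express yield per cell density.

At each dose, percent rescue is 100 × (C − M)/(W − M), with C the knockout plus gene, M the knockout plus vector, and W the wild type plus vector.

Consistent rescue at zero means you have the right gene. Also watch the wild type carrying your plasmid. If induction leaves it slower or less productive than its vector control, your negative at that dose is uninterpretable. If it stays healthy and rescue is partial, induce harder. Should all doses fail, try a single copy with the native promoter before hunting for other mutations.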